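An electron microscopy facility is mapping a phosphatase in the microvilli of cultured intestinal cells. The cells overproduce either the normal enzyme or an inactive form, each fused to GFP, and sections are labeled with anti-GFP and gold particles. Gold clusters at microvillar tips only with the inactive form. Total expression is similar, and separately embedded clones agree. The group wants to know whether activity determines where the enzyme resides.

Start with what produces a gold particle. Its position reports the whole fusion protein, so tip labeling can reflect normal targeting, a mutation effect, a tag effect and an interaction between mutation and tag. Subtracting the wild-type pattern removes the shared contributions, leaving:

Observed difference = mutation effect + interaction.

The interaction need not be small. If inactivity raises the local concentration, weak association between GFP molecules could retain enough protein to create the entire cluster. That mechanism is unproven, but it would act before fixation, so finer resolution cannot exclude it. Neither can equal total expression or more clones.

Separating the terms requires changing the tag. Fuse both enzymes to an unrelated monomer such as mCherry, with the same promoter, linker and position, and label with a suitable antibody. Verify wild-type activity and similar expression. For all four constructs, calculate (tip − background)/(shaft − background) from gold densities.

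A mutant excess beyond clonal variation under both tags supports a mutation effect. An excess confined to GFP suggests an artifact. Since either tag could mislead, resolve that outcome by labeling the untagged mutant.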